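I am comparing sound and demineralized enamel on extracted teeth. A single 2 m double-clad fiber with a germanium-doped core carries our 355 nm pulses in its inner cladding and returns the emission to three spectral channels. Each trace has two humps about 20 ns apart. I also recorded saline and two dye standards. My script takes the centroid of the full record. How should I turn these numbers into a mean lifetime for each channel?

Recalculate the centroids using only the second hump. The first is fluorescence from the fiber, generated mainly where the laser enters. Enamel emission appears after the trip to the tip and back, which takes about 20 ns in your probe. The two overlap in color, but that delay separates them.

If the first hump supplies even a tenth of the area, your full-record centroid will be roughly 2 ns early. Dimmer enamel would suffer more, so a brightness difference could pass for a lifetime difference.

Overlay saline and tooth traces to confirm that the second hump needs a sample. Remove the constant offset, then start a window in the dip, preserving the entire rise and five to seven lifetimes of decay. Compute ΣtI(t)/ΣI(t) for the signal I within it. Process one dye identically in each channel. The enamel lifetime is the enamel centroid minus the dye centroid, plus the dye's known lifetime.

This separation has not been established for every fiber. Verify that saline is level throughout the window, that the first hump does not saturate the detector, and that your second dye gives its accepted value.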